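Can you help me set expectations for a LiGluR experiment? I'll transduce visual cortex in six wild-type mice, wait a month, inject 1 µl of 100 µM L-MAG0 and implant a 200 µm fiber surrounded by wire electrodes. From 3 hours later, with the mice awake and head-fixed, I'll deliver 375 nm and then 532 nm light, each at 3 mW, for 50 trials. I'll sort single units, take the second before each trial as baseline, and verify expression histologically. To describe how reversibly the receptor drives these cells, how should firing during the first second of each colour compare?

L-MAG0 switches to its activating cis form at 375 nm and returns to trans at 532 nm. Because cis persists for many minutes in darkness, the first concern is whether the baseline truly represents the off state. Here every trial ends with green light, which resets the switch before the next baseline. At 3 mW through a 200 µm fiber, the tip irradiance is roughly 95 mW/mm², ample for rapid switching nearby. Green also penetrates tissue better than ultraviolet, so it should reach the receptors that were activated. Carryover should be small.

The illuminated periods also differ from baseline in the light itself, and equal power does not make the side effects of the two colours cancel. Heating should be only a few tenths of a degree over seconds, too little to mimic strong excitation. Photoelectric artefacts cluster at light transitions and can largely be rejected by waveform. Mice can see both colours, so leakage could drive visual cortex, but with the connector and implant shielded, little light at these wavelengths should reach the retina through the brain. To imitate LiGluR, such responses would have to be sustained under ultraviolet and disappear under green, whereas visual responses would tend to accompany the onset of both.

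The photoswitch could also act on native proteins. However, efficient gating depends on tethering beside the binding site at the engineered cysteine, and free compound should be substantially diluted or reacted after three hours. A large contribution is unlikely, although a MAG-treated animal lacking the receptor would measure it directly.

Responsive units should therefore fire above baseline during the first second of 375 nm light and fall back to about baseline during the first second of 532 nm light, repeatably across trials. A brief tail or dip may follow the switch, but green removes excitation and should not cause sustained inhibition. Unlabelled or distant units may change little or respond indirectly.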